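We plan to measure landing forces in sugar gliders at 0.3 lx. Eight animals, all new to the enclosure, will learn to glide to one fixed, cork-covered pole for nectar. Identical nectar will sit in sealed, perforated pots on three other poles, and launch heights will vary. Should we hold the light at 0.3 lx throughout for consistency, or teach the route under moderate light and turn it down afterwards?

Many people would worry that scent will give away the target, but all four poles will smell of nectar.

What separates your options is how much information is available while the route is still unfamiliar. Sparse cues may be enough to follow a known path and still be too poor to establish it, so a setting that suits skilled animals can stall novices.

Your gliders have to pick out a distant pole and remember its place in the enclosure. If 0.3 lx makes that hard, constant lighting would leave you with few landings, perhaps only from the ablest individuals, and you would underrate what the species can do at night.

Being nocturnal is no guarantee. Naive Egyptian fruit bats may fail to learn a perch's position below 1 lx, although they reach it well in that light after training at about 28 lx, probably by remembering what they saw. The evidence is slim, and gliders may see well enough at your level to learn normally. A pilot with both schedules, scored on final success at 0.3 lx, should show whether they share the difficulty.

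Without such a pilot, I would take your second option. Try about 28 lx, confirming that the gliders will move and feed comfortably, since that figure is borrowed from bats. Train until each reaches the correct pole on 80% of trials on two consecutive days. Then reduce the light with every pole left where it stands, and let each animal take as long as it needs to regain that score before you collect forces.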